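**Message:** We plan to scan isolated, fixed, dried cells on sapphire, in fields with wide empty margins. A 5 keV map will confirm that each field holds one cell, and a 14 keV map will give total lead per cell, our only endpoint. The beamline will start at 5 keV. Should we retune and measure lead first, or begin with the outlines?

**Reply:** You are probing one specimen twice, so the first exposure could alter what the second finds. Dried cells can indeed shrink at 5 keV, probably from dose, making surface label look internal against an earlier outline. Reports are mixed, and anyone locating a label should check with photographs and map it first.

That error, though, requires a conclusion about position, and yours is a sum. A contracted cell holds the same lead atoms, still within your field, so the total is unchanged. Save yourself the extra energy change: take the outlines at 5 keV, move to 14 keV, and sum the fitted lead signal over each field.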